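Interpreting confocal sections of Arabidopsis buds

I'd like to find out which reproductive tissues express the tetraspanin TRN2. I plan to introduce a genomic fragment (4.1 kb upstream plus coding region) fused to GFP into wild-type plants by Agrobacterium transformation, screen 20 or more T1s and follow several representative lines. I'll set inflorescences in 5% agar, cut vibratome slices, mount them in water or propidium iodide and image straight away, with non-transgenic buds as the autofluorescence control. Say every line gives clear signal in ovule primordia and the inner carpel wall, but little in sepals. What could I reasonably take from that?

Agreement among independent lines argues against insertion-site effects, and the non-transgenic buds let you exclude autofluorescence. Could GFP disturb such a small membrane protein? It might affect trafficking or activity, which would matter for claims about subcellular location or function. Your question is which tissues make it, however, and that is set mainly by the TRN2 regulatory sequences. Even a poorly functioning fusion would generally mark those cells, and the clear signal shows that it accumulates.

You can reasonably conclude that, as reported by this genomic fragment, TRN2 is expressed in ovule primordia and the inner carpel wall, with little expression in sepals at the stages examined.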